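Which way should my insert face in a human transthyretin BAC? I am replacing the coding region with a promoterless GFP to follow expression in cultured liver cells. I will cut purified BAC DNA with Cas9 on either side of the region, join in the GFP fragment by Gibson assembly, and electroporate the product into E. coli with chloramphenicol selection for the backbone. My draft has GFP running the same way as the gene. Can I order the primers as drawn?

Yes, keep GFP in the gene's direction.

Orientation does cause trouble at this locus in two-step recombineering, where a temporary rpsL-kanamycin cassette occupies the site and that intermediate must grow in E. coli. There, the cassette should oppose the gene, because the same-direction version fails to give stable clones. The cause is unknown, and the finding is not a general rule about inserts.

You are assembling the final construct in a tube, so no cassette-bearing intermediate ever exists. There is nothing to reverse, and a backward promoterless GFP would not report transthyretin expression. Follow the ordinary procedure:

1. Choose guides that cut as close as possible to the boundaries of the region being replaced. Check that neither has another target in the BAC or in the finished construct.
2. Design GFP primers with about 40 bases of overlap to each retained BAC end. Put the upstream overlap before GFP's start codon and the downstream overlap after its stop codon. Restore any needed flanking bases that the cuts remove.
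3. Digest the BAC, then remove Cas9 and clean up the DNA. Use wide-bore tips and avoid vortexing, because large DNA shears easily.
4. Assemble with the purified GFP fragment, and run a control without insert to gauge background from uncut or reclosed BAC.
5. Desalt by drop dialysis, electroporate into a host suited to BACs, such as DH10B, and select on chloramphenicol.
6. Screen colonies by PCR across both junctions, and confirm that the original coding region is gone.
7. Regrow positives and compare their restriction patterns with the predicted map by pulsed-field electrophoresis. Sequence GFP and both junctions before preparing DNA for transfection.

If you get mostly parental clones, check the completeness of Cas9 cutting first. If you get almost no colonies, check DNA integrity and the competence of your cells.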